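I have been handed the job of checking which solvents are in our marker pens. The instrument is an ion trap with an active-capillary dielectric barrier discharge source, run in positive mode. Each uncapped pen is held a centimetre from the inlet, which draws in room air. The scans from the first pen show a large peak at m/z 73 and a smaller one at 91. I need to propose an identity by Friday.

Can I read these as intact molecules? That would be doubtful with a closed inlet on very dry cylinder gas, where a reagent ion at m/z 29, probably N₂H⁺, protonates small ketones so energetically that they fall apart. My inlet draws room air, though, which normally carries ample water for gentle proton transfer. I will therefore read the spectrum as usual, with 73 as MH⁺ and 91 as its hydrate. A molecular mass of 72 fits butanone, so I will subtract a room blank and compare with a standard.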